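A high-copy screen is supposed to find genes whose extra copies repair a yeast defect. Sometimes the cloned fragment gives its protein a foreign tail, and that altered end produces the rescue, by an unknown mechanism. Retesting with a tag on the same end can repeat the rescue, although the normal protein does nothing.

Now consider chemists who pool tagged samples and capture their phosphorylated peptides on a metal column. The tags can make those peptides bind poorly. Because all the samples lose material together, their ratios look fine. Both groups are checking an attachment's work against other things that carry an attachment.

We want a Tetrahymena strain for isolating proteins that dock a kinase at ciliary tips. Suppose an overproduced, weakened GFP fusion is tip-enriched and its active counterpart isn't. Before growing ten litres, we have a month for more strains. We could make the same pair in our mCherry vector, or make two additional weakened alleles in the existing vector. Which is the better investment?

Ask what stays constant across the evidence. An added piece can form contacts of its own, and comparisons that all retain it cannot reveal its contribution. Additional alleles are our version of the yeast retest. Each might concentrate enough at the tip for GFP to hold it there, probably by weak self-association. We would feel confirmed, then spend months purifying a docking site that may not exist. And unlike the pooled peptides, our two fusions needn't suffer equally.

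Choose mCherry, which is monomeric and unrelated to GFP, because a tag can produce a localization peculiar to mutants. Keep the promoter, linker and fusion site, check that the new wild type works, and compare intensity from base to tip in all four at similar expression. If enrichment persists, grow your ten litres. If it vanishes, treat it as a likely artifact, and since red tags can also mislead, let staining of the untagged mutant decide.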